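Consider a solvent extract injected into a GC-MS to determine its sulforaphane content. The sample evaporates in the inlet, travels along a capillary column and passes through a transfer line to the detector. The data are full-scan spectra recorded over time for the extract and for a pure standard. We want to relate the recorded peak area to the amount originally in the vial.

Heat converts sulforaphane to 3-butenyl isothiocyanate (3-BITC). Assuming first-order decay, the fraction surviving each zone is exp(−kt), where k rises with temperature and t is residence time.

Where t is tiny, high temperatures are affordable. Thus a 225 °C inlet at 20:1 split loses under 1%, and a 290 °C transfer line loses nothing detectable. In the column, t is minutes, so k must be kept small. Cooling the other zones cannot achieve that. The oven must stay low, in practice at 150 °C, until sulforaphane has eluted.

Next, consider arrival times. Any 3-BITC formed in the inlet travels the whole column as itself, giving one sharp, early peak. Molecules formed along the column travel partway as the slower parent, so their arrivals spread into a hump preceding sulforaphane.

It follows that the area estimate, percent degradation = 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)], reads too low if a hump goes uncounted. Inspect the standard's entire m/z 113 trace, lower the elution temperature until no hump remains, and only then calculate, aiming below 1%.

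Column values of k are not established, so verify any faster program against the hold, comparing both the hump and the internal-standard response ratio.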